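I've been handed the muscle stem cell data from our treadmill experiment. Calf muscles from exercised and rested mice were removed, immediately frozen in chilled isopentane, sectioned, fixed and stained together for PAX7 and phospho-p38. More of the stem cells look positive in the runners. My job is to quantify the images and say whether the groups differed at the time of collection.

These images arise from antibodies binding whatever phosphorylated p38 was present when the tissue was preserved. Had the cells been digested out alive, I'd worry that isolation had switched on p38 and JNK, which is the reason transplant preparations get inhibitors and a short digest. But these muscles went straight to freezing, intact, so there was no digestion to provoke anything.

I'll score them as usual. I'll blind the filenames, set one threshold from the staining controls, calculate the phospho-p38-positive fraction of PAX7-positive cells per mouse, and compare the groups.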